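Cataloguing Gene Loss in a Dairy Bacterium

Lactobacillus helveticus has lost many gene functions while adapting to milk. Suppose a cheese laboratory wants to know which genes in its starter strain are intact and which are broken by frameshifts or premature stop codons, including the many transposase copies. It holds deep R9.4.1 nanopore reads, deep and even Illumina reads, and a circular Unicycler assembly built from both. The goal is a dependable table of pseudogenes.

A single wrong base can make a working gene look broken, so the table depends on how the sequence is finished. Before annotating, polish once with medaka, using the nanopore reads and the model appropriate to the basecaller. Then apply four rounds of NextPolish with the Illumina reads, and call genes on that output alone.

Illumina polishing by itself seems safer, but it can leave dozens of errors where the two-stage route leaves only a few. The probable reason is that short reads cannot distinguish copies of a repeat, whereas long reads are anchored in the flanking sequence. Medaka's price is a temporary load of errors, on the order of thousands and chiefly homopolymer indels. Annotation at that point would yield many false pseudogenes. NextPolish removes nearly all of this damage wherever short-read coverage is good. Pilon and ntEdit are poor substitutes, since they can leave enough behind to make medaka a net loss.

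The benefit is not established across species. To verify it, annotate a second assembly finished without medaka, and examine both read sets at every gene whose status changes.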